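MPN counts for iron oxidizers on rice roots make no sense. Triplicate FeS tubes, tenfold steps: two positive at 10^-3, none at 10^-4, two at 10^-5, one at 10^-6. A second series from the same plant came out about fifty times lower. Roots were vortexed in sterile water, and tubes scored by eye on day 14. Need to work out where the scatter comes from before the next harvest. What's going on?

My best bet is clumping. Iron oxidizers sit in root plaque, and vortexing releases flakes that carry many cells into an occasional high dilution. Triplicate MPNs are only good to about three- to fivefold either way, but a fiftyfold gap with that skipped pattern points beyond chance, so I wouldn't report either count.

Scoring is my next suspect, since abiotic rust can pass for growth by day 14. Uneven FeS could also cause false negatives, plain water may stress cells, and different roots from one plant can carry very different amounts of plaque.

The quickest check is to stain material from the existing tubes and blanks with SYTO 13. High-dilution positives without cells, or negatives full of them, mean misscoring. If the scores hold and the positives band again on transfer, clumping is likelier.

Before harvest, I'd practise on a spare plant, pooling about 1 g of matched root segments and grinding them in 9 mL of sterile mineral medium. I'd run two series from that homogenate, with five tubes per dilution, one FeS batch, fresh tips and mixing at every step, then score against blanks on days 7, 14 and 21.

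A known culture diluted alongside would expose unreliable tubes. If only the roots still scatter, I'd report orders of magnitude across more plants and add Gallionellaceae qPCR, which covers only part of the community.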